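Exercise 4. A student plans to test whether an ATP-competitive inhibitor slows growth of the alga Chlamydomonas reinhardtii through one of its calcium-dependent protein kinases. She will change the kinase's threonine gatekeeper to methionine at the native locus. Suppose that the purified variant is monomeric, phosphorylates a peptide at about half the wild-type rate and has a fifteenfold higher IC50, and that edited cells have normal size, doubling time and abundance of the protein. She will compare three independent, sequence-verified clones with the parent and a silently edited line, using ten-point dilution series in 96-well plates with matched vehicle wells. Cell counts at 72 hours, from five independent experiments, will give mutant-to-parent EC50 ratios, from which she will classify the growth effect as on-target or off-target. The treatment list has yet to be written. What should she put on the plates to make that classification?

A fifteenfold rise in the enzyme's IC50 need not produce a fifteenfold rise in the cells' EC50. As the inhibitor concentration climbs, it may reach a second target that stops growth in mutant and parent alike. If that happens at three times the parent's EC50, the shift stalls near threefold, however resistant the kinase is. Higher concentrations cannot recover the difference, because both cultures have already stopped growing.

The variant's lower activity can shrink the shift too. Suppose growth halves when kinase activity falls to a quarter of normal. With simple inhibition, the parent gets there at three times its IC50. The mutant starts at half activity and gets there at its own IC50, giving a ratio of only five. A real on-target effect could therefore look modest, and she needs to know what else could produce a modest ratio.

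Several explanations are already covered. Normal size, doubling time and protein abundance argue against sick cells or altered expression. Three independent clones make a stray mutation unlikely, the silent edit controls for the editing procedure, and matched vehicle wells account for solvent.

Normal growth does leave one thing unexplained, namely how the cells manage with an enzyme working at half speed. Perhaps half is enough, but another kinase may have taken over some of the work. Related kinases have similar ATP pockets, so her compound might hit that backup too. The second target would then matter more in the mutant than in the parent, which could erase the shift or even reverse it. Neither independent clones nor the silent edit would expose this, since it follows from the substitution itself.

She should therefore plate three full series on every line, with matched vehicle. One is her inhibitor. Another is a selective inhibitor of the most plausible backup, such as a coexpressed paralogue, to show whether the mutants depend on it more. The third is a different inhibitor of her kinase, chosen in enzyme assays to spare the backup and be resisted by the variant.

Clear resistance specific to the target inhibitors supports on-target action. A ratio near one remains inconclusive, particularly if the mutants are hypersensitive to the backup inhibitor.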